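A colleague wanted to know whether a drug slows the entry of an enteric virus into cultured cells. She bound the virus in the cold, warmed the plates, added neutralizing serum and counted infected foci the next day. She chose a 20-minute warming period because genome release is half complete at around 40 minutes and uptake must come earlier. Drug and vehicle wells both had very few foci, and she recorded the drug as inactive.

These controls are too sparse to reveal inhibition. Although uptake comes first, becoming resistant to antibody can take much longer than genome release, approaching three times as long for astrovirus with polyclonal serum. Other viruses escape within minutes. She should run a vehicle-only time course with her own virus, cells and serum, sampling at 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes, and longer if counts keep rising. She should then divide foci with serum by foci without it and retest the drug where that fraction reaches 0.5.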